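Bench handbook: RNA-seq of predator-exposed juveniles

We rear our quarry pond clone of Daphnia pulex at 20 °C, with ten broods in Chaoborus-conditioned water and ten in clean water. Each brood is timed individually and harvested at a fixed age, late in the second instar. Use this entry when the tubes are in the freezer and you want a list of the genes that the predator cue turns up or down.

Equally aged broods can split into molt sub-stages that outweigh the cue and fall unevenly across treatments.

1. Sequence broods separately, because pooling hides phase.
2. Overlay kkv and nvd1 on a principal component plot, since both rise before molting. Evidence comes from one clone, so check whether ours splits.
3. Compare within sub-stages where both treatments are replicated, because lagging mimics regulation.
4. Score phase as the first principal component of the markers' variance-stabilized counts. Provided treatments overlap in score, test `~ phase + treatment` against `~ phase` to absorb leftover differences.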